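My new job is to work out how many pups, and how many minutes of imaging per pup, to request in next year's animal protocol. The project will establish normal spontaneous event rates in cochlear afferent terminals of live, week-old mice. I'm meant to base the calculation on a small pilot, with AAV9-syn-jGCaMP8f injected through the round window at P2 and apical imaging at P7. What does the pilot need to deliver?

Terminals labelled this way yield roughly tenfold fewer detected transients than those in GCaMP6 transgenics, a ballpark figure drawn across different lines. Dim labelling may be hiding small events, though that remains a hypothesis. Since minutes needed equal the target event count divided by events per minute, the shortfall would carry straight into my request. Virus with identically injected controls would suit a search for near-total silencing, but we want normal rates. I'll run both the pilot and the project in Snap25-GCaMP6s pups, and budget time for breeding.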